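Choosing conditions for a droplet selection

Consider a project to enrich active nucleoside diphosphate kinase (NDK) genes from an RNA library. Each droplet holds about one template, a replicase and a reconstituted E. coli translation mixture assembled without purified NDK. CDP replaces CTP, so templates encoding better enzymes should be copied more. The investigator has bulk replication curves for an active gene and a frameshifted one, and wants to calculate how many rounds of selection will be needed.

Replication in such mixtures reflects all the NDK present, including host enzyme that accompanies the purified components. An impurity of 0.1% in a micromolar protein contributes nanomolar NDK. Inactive templates then receive CTP for free, enrichment per round approaches onefold, and adding rounds achieves little.

The mixture must therefore be corrected before any calculation. The chief measure is to exclude trigger factor, a nonessential chaperone whose NDK activity can survive purification that cleans other proteins. The remaining tagged proteins receive two stringent affinity purifications. Ribosomes are washed twice with buffer containing 0.33 M KCl and 1% Triton X-100 and returned to low salt. Translation may weaken, although protein too scarce to quantify on a gel can still support replication.

Because the evidence is limited to one laboratory, confirm that the active gene now outperforms the frameshifted one. Then measure E, the factor by which one droplet round raises the active-to-inactive ratio. If E stays constant, the number of rounds is roughly log(target ratio/starting ratio)/log(E).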